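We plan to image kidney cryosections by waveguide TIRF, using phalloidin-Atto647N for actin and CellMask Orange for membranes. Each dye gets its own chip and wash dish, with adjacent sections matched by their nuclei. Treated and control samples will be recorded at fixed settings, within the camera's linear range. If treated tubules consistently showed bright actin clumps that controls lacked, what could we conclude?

Saturation can make smooth structures look like blobs, but these images will stay within the linear range.

A subtler concern is that two labels appear in the plan, and labels that meet can produce a signal that neither gives alone. Surface illumination makes any such deposit conspicuous. Phalloidin and CellMask do this on waveguide chips, for unknown reasons, leaving dense spots that could pass for clumped actin.

That artifact requires the two stains to be used together, however, and here they never share a chip or a wash. Phalloidin without membrane dye does not produce those spots, even when it carries Atto647N.

We could therefore read the clumps in the ordinary way, as evidence that treatment redistributes F-actin. Stain as planned, with phalloidin at about 1:100 for 15 minutes and two 5-minute washes, and quantify the clumps on those sections.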